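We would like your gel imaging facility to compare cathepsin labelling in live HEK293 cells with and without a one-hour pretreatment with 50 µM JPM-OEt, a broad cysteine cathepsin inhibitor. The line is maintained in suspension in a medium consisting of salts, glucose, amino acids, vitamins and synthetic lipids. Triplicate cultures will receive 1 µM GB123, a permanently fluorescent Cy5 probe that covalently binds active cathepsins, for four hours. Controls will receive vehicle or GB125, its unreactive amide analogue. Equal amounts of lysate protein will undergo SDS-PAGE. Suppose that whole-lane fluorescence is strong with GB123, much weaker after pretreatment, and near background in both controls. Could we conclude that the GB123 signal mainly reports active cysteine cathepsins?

Because GB123 fluoresces whether or not it has reacted, probe retained in membranes or lysosomes could contribute to a lysate's signal. Denaturing electrophoresis separates most free probe from proteins, although dye at the front could still enter a whole-lane measurement. GB125 has the same fluorophore and a similar scaffold, so it should reveal comparable passive retention. Its near-background signal argues strongly against this explanation, while the vehicle control excludes autofluorescence.

Covalent labelling of other proteins needs separate consideration, since an unreactive analogue cannot control for it. In serum-containing cultures, abundant albumin with its free cysteine could react with probe and carry over into the lysate. This medium contains no serum or added protein, so that source is absent. Nonspecific reaction with cellular thiols remains possible, but it should largely persist after pretreatment. The JPM-OEt epoxide reacts rapidly when positioned in a papain-family active site and only slowly with ordinary thiols, so 50 µM for an hour should not block those wholesale. A large fall across the entire lane therefore places most of the signal in inhibitor-sensitive sites.

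The two compounds could share a target outside the cathepsins, with calpains the most plausible candidates. Calpains are largely inactive at resting cytosolic calcium concentrations, however, whereas lysosomal cathepsins are active and readily reached by this probe. The compounds also have different reactive groups, making it unlikely that a shared unrelated target accounts for most of the fluorescence.

Pretreatment might instead reduce the signal by killing cells or impeding probe entry. Equal protein loading corrects for differences in cell recovery, and a brief exposure to this inhibitor is unlikely to cause extensive death. GB123 is cell permeable, so its entry does not depend on cathepsin activity, and a large uptake defect has no evident basis.

Yes, those results would support, with good confidence, the conclusion that the GB123 signal mainly reports active cysteine cathepsins as a group in these cells under the stated labelling conditions.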